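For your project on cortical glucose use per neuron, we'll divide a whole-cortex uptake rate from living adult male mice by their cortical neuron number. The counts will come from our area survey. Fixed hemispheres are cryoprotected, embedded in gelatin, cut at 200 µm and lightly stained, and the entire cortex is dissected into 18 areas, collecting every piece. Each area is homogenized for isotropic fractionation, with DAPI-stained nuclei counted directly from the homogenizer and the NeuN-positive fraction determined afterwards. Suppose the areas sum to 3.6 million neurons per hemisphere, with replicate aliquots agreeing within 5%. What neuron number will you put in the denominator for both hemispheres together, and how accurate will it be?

Doubling gives us 7.2 million, provided the hemispheres are similar and the survey recovers and recognizes essentially every neuronal nucleus. Left-right differences should be small. Collecting every piece takes care of omitted tissue, and counting directly from the homogenizer avoids losses during later washes. Sectioning damages some nuclei, but with diameters near 10 µm in 200 µm sections, only about 5% meet the blade.

Recovery is harder to defend. Isotropic fractionation assumes that all the tissue becomes a suspension of intact, recognizable nuclei. Here we have cryoprotected, embedded, cut and stained it, then ground 18 small samples. Gelatin-bound fragments may hold nuclei back, while the extra grinding needed to disperse them may destroy others. Processing could also weaken NeuN labeling. All of these push the count down, and aliquots from the same suspension share the loss. Their 5% agreement therefore measures sampling precision and leaves accuracy untested.

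Is there any sign of such a loss? From memory, whole-cortex estimates for mice are around 10 to 14 million neurons, although they depend on strain and on whether hippocampus and piriform cortex are included. Our figure is only about half to three quarters of that. Boundaries might explain part of the gap, but we cannot assume they explain it all. A uniform loss would leave the survey's relative distribution across areas intact while passing straight into our ratio. If the true count were 11 million, we would overstate glucose use per neuron by about 50%.

We should therefore not adopt 7.2 million ± 5%, since it carries a substantial risk of undercounting by tens of percent. We'll take the denominator from fractionation of unembedded, unsectioned cortices from matched adult males, dissected to the same boundaries as the uptake measurement. I would expect something nearer 10 million or above, but that rests on recollection, and the new counts must supply the number and its uncertainty.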